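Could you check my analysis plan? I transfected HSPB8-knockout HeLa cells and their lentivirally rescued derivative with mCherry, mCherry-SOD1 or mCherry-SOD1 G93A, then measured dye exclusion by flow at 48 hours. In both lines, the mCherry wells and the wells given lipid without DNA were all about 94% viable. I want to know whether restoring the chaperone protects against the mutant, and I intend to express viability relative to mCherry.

Go ahead with mCherry as the reference. Dividing by a tag misleads when cells with weak protein quality control die from expressing the tag itself, because their reduced denominator conceals both sensitivity and rescue. Your mCherry wells match your lipid-only wells in the very lines you are comparing, so that is not happening.

Within each line and replicate, divide the viable fraction of mCherry-positive cells for each SOD1 construct by that for mCherry alone. Then compare knockout with rescue. Attribute toxicity to the mutation only where G93A does worse than normal SOD1.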